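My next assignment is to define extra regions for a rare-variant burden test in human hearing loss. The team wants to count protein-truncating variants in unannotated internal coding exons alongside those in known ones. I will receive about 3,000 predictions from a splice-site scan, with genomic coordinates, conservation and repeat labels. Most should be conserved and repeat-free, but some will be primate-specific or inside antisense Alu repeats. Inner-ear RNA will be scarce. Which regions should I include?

An apparent stop codon in a segment that is never spliced truncates nothing, so false exons would dilute the test. I need to judge the exons first.

Counting splicing motifs within each prediction is tempting. But real human coding exons, besides averaging more enhancers and fewer silencers than unused lookalikes, have flanks with the reverse tendency. Using both raises accuracy on balanced, repeat-free sets to about 70%. Silencers gain roughly ten points and enhancers only a few, so I'll lead with silencers.

First, I'll keep predictions of at least 46 nucleotides whose introns reach 126, setting the rest aside as unscored. Next, I'll mark sense-strand matches to ESScomb and ESEcomb, the combined silencer and enhancer hexamer lists, which outperform their component lists.

For each list, De will be the fraction of positions covered after I trim 3 nucleotides from each exon end. Di will be the fraction covered in two pooled 100-nucleotide intronic windows, leaving gaps of 20 before the exon and 6 after. My score is (De − Di) / max(De, Di), or zero when neither region has a hit. Silencer values under −0.216 or enhancer values over +0.136 favor a real exon.

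Two groups need separate handling. Young exons outside Alu repeats have weaker contrast, so an unimpressive score won't eliminate those. Unused antisense Alu segments of 80 nucleotides or more pass the silencer cutoff on average, although real Alu exons show stronger contrast still. I can rank my long Alu predictions against those unused segments, but I can't put an accuracy on that ranking.

Unused segments dominate genome scans, so many passing predictions will still be false. I'll spend the RNA on the strongest conserved candidates and a separate selection from those two groups. Confirmed exons will enter the main burden test, and unconfirmed passing ones will go into an exploratory analysis.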